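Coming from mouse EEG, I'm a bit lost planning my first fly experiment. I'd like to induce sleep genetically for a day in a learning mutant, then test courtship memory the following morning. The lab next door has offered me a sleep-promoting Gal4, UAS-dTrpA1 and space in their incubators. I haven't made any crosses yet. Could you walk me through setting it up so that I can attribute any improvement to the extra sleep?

Build your design around showing that the improvement disappears when you prevent the extra sleep.

- Put both transgenes into the mutant background, checking chromosomes first, and rear at 21°C.
- Include mutants carrying each transgene alone, plus wild type, all heated and unheated.
- Isolate males at eclosion. At about five days old, give them 24 hours at 29°C, recording sleep (five minutes immobile) in activity monitors.
- Cool for an hour or two, train for one hour with a mated female, and test an hour later. Score blind against naive males, about 25 per group.
- Keep another heated group awake mechanically, with shaken controls for stress.

For consolidation, train for five hours or more before heating instead. Pilot first to check that heated flies wake when tapped, since some drivers impair movement. If sleep drops after cooling, when you'd be testing, try adding tsh-Gal80 to block ventral nerve cord expression, which may cause that drop independently of the extra sleep.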